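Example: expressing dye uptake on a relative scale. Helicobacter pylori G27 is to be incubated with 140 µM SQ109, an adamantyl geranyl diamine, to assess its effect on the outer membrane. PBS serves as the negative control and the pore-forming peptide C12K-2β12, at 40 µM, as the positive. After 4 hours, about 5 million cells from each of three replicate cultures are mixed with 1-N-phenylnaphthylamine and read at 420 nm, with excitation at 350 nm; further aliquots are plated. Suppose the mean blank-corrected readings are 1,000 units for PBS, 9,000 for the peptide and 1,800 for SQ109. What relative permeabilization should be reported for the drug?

Your scale should run from the untreated cells to the positive control, because intact cells already give some fluorescence with this dye. SQ109 adds 800 units above PBS and the peptide adds 8,000. Simply dividing 1,800 by 9,000 would wrongly credit the drug with the baseline signal.

It is fair to ask whether SQ109 could suppress fluorescence and conceal greater damage. To make a peptide-sized response read as 1,800, it would have to remove 80% of the signal. Its adamantane cage and isolated double bonds do not absorb appreciably at 350 or 420 nm, so it cannot act as an optical filter. Amines can quench by electron transfer, but protonation weakens that route, and 140 µM is far too dilute for substantial collisional quenching in solution. Accumulation in membranes could increase contact with the dye, but an effect of that size is unlikely. Adding SQ109 to peptide-treated cells just before reading would check this easily.

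A small increase could also arise without outer membrane damage. The dye brightens in any hydrophobic environment, including drug aggregates, and it can accumulate when de-energized cells stop pumping it out. Either could contribute to the 800 units, but both would make the true permeabilization smaller, leaving the drug well below the peptide. This is a reason to describe the number as relative dye uptake.

Report 10% relative permeabilization, calculated as 100 × (1,800 − 1,000)/(9,000 − 1,000), with PBS defined as 0% and 40 µM C12K-2β12 as 100%. This indicates little outer membrane permeabilization by 140 µM SQ109 at four hours. It does not mean that 10% of the cells are damaged or dead. If your plates show extensive killing, that would suggest the drug kills without grossly disrupting the outer membrane.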